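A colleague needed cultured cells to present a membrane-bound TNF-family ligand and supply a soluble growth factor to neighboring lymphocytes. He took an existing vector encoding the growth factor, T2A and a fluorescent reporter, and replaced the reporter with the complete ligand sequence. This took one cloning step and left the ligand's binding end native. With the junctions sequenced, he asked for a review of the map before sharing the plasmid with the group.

The convenient swap has put the ligand in the riskier position. It is a type II membrane protein, and translating one after a secreted protein and 2A can leave the surface nearly bare. Neither correct sequencing nor abundant growth factor in the medium would reveal this.

He should make a ligand-first version his default. After the Kozak sequence comes the whole ligand, including its signal anchor but with no stop codon or extra signal peptide. T2A and the growth factor follow, the latter retaining its signal peptide and ending in a stop. The remnant on the ligand may reduce potency, but a native binding end is useless if it never reaches the surface.

This preference is established only for 4-1BBL with IL-12 in one cell line, so his original is worth keeping as a comparator. He should transfect both versions and a separate-plasmid control at matched total DNA mass. Two days later, he should run flow cytometry on unpermeabilized cells and an ELISA on the medium, drop any version missing a product, and test what remains on lymphocytes.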